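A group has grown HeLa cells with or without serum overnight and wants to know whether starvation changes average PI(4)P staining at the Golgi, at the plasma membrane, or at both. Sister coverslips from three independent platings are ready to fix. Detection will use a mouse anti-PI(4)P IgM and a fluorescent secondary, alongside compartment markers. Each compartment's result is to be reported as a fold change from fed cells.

Start with how the signal arises. In the linear range, mean intensity in a compartment is I = B + eL, where B is background, L is accessible lipid, and e is detection efficiency. Efficiency depends on the compartment, the preparation and the reagent.

If one preparation gives useful efficiency in both compartments, splitting samples wastes the within-cell comparison. That happens with recombinant SNAP-P4C, which labels surface, Golgi and endosomes together in cold saponin after warm aldehyde fixation.

Here the reagent is an antibody. Its efficiency is low at the Golgi after saponin and low at the surface after digitonin. When e is small, I says little about L. The customary two preparations are therefore correct.

1. Divide each plating's fed and starved coverslips into two sets.
2. For the surface set, fix with 4% paraformaldehyde and 0.2% glutaraldehyde, quench with ammonium chloride, and block and permeabilize with saponin on ice. Keep the antibody incubations cold.
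3. For the Golgi set, fix with 2% paraformaldehyde, quench, permeabilize briefly with digitonin at room temperature, and block.
4. Apply primary and then secondary antibody to each set, washing after each. Post-fix, rinse and mount.
5. Image fed and starved cells at identical settings within each set, and measure I − B inside the relevant marker's mask.
6. For each plating and compartment, calculate F = mean(I − B) in starved cells / mean(I − B) in fed cells.

Provided starvation leaves e unchanged, it cancels, and F estimates the fold change in accessible lipid. Summarize F across platings. Efficiency does not cancel between preparations, so their raw intensities cannot tell us which pool is larger.

To confirm specificity, treat spare coverslips for 30 minutes with 100 nM GSK-A1 for the surface or PI4KIIIβ-IN-10 for the Golgi. The corresponding signal should fall. The two fold changes then answer the group's question.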